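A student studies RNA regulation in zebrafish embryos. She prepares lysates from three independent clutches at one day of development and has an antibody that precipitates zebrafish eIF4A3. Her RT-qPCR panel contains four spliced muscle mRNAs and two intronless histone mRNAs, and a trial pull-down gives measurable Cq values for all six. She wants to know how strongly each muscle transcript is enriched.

**Question 1. Most people would first divide muscle mRNA recovery by histone mRNA recovery. Why might that mislead?**

It assumes that an RNA that is never spliced is never bound. Yet in human cells, eIF4A3 and Casc3 crosslink above control to histone and other single-exon RNAs, which form a weakly bound class. Should her reference lie fourfold above true background, she would underestimate enrichment about fourfold and could miss weak targets entirely. That ratio should be described only as a preference for spliced RNA.

**Question 2. How should she obtain enrichment over background?**

She should compare each transcript with itself in a control precipitation. From every clutch, she saves an input and incubates equal portions of lysate with equal amounts of anti-eIF4A3 or matched irrelevant antibody. She measures all six amplicons in the three fractions, including reactions without reverse transcriptase.

For both precipitations she calculates:

Percent input = 100 × f × 2^(Cq_input − Cq_IP)

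Here f is input volume over lysate volume per IP, so 20 µL of input and 400 µL per IP give 0.05. Enrichment is specific percent input divided by control percent input. She presents both recoveries and does her statistics on log ratios across clutches. When a control is too low to quantify, she substitutes the quantification limit and states a lower bound. She ranks transcripts by percent input, since very small denominators make ratios erratic.

**Question 3. Could a histone mRNA still prove a valid negative?**

Yes. Some intronless transcripts appear negative in qualitative RIP, laboratories differ, and human crosslinking cannot establish the bias in fish embryos. She should deplete eIF4A3, confirm the protein loss and repeat the IP, normalizing each condition to its own input. Genuine recovery should decline, which also tests for antibody cross-reactivity. A histone mRNA qualifies only if its recovery is near the control and does not respond to depletion.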